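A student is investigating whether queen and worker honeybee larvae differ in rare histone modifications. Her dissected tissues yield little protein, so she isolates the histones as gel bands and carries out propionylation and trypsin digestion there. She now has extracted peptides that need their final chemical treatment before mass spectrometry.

1. Why should she avoid the usual hour with 1% phenyl isocyanate?

   It labels gel-extracted peptides incompletely, weakening the peaks that reveal rare marks. Longer incubation alone cannot be presumed sufficient.

2. What should she do instead?

   Using a fume hood, she should combine 10 µl of buffered peptides (pH 8.5) with 3 µl of fresh 5% (v/v) reagent in acetonitrile and allow 90 minutes at 37 °C.

3. How can she verify this single-laboratory recipe?

   She should process a spare band, search with the label as variable, and compare labeled with unlabeled signal.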